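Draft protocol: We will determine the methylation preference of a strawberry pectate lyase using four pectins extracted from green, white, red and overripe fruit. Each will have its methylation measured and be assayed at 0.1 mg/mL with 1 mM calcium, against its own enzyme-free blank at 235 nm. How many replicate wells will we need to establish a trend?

Comments: Background absorbance is the obvious worry, but the individual blanks cover it. More troublesome is that the samples come from a process that changes several things at once, any of which might raise the score. In games that reward simultaneous button presses, for instance, players who merely hurry look coordinated, because quick reactions are naturally similar.

Ripening tends to shorten pectin while demethylating it. If this enzyme, like several bacterial lyases, is faster on short chains, it could falsely seem to favour low methylation. That remains a suspicion, but extra wells can't test it. Length can predict activity better than methylation, so the replication you need is more pectins.

1. Gather about fifteen, including different sizes at similar methylation, and size them chromatographically.
2. Regress rate on standardised size, methylation and methylation squared, counting each pectin once.
3. Reserve wells for three size-matched pectins at 0.01 to 2 mg/mL. Methylation often moves Km more than Vmax, so check whether the preference vanishes or reverses across that range.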